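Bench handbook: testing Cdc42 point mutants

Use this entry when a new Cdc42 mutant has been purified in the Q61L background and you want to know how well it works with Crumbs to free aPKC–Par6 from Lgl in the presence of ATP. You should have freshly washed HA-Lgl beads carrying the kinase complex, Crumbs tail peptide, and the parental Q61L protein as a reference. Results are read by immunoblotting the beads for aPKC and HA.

1. Soak the beads in 10 µM ADP, 10 mM MgCl2, 150 mM NaCl and 20 mM Tris pH 7.4. This step matters most. Isolated kinase acts empty, so ATP otherwise frees most of it within minutes, bypassing the ADP exit that Cdc42 seems to assist. Try 10–15 minutes without washout.
2. Cool to 16 °C and save a baseline aliquot. Cooling keeps release slow enough to follow.
3. Add 1.4 µM Cdc42, 100 µM GTPγS and 100 µM peptide, then 100 µM ATP without delay, because the regulators alone gradually displace kinase.
4. Collect beads at 2.5, 5, 10 and 15 minutes, wash once, and add loading buffer promptly to stop the reaction.
5. Compare early slopes of baseline-normalized aPKC/HA against ATP alone, since endpoints can conceal rate differences.
6. Always run ATP alone on soaked and unsoaked beads, because occupancy is inferred and loading conditions are provisional. Soaking should suppress release, and parental Cdc42 with peptide should restore it. If a burst remains, soak longer or add more ADP. Treat mutant rankings as tentative, since this use is unvalidated.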